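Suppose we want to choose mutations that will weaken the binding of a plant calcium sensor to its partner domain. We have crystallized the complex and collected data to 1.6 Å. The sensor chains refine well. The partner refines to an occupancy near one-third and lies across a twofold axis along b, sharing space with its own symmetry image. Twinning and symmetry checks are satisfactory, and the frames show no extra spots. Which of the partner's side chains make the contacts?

We cannot choose yet, because this map superimposes two weak images of the partner, and no contour level separates them. We could easily mutate the wrong residue.

So we rebuild in a temporary cell three times as long. If packing allows alternation along a, three successive sites hold one orientation, the other, and nothing. Check that the space group reproduces this. Copy the sensors by one and two old a translations, include the partner once, and make everything fully occupied. Reindex the data as (3h, k, l).

Now comes the decisive step. Extend the free-R flags to all reflections, including unmeasured ones, keeping the old assignments. REFMAC5 then fills the missing map terms with calculated values, and the images come apart.

Rebuild, regenerating the sensor copies each round and refining with NCS restraints. Finally, collapse to the true cell, set the partner to 0.33, and refine once against the original data for deposition.

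This approach rests on one high-resolution structure, and the model supplies two-thirds of the map terms. Check rotamers, and the collapsed model's R-free and difference density, before picking your mutations.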